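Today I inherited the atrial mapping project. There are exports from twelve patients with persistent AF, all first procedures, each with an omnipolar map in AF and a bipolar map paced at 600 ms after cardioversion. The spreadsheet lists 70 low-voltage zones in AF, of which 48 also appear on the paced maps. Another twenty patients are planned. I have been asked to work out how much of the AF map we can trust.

My first impulse is to count 22 errors, but those atria went from several activations a second to 100 a minute. Tissue that only loses voltage under rapid activation would have recovered. I should expect most of those zones to come back at speed, though the evidence is too slim to assume it. For now I have 48 fixed zones and 22 indeterminate ones, and reanalysis cannot settle the latter.

I need an amendment adding a 250 ms map after the 600 ms map, before ablation. I will match catheter, settings, pacing site and density, keep only 1:1 beats, and have the operator pause for falling pressure. Anyone unable to sustain that rate gets analysed separately.

With points paired within 3 mm and a 0.5 mV cutoff, I will call zones fixed if they persist at 600 ms, functional if they return only at 250 ms, and otherwise unconfirmed. The first two counts over all zones tested at both rates give my answer. If rate is the explanation, I should also see AF voltages sitting closer to the fast values.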